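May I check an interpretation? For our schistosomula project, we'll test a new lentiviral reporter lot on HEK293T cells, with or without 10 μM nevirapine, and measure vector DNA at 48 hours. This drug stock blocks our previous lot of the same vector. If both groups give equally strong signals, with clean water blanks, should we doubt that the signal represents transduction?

Contaminated PCR reagents would be the first suspect, but clean blanks would dismiss that.

An unchanged reading under inhibition can mislead when the inhibitor cannot act in the test system. Intact schistosomula can keep their full provirus signal under nevirapine, perhaps by excluding or exporting it, which is why their transduction is judged with heated vector and genome junctions.

Your test, however, is in mammalian cells, where nevirapine reaches reverse transcriptase, and your stock is active. Newly made vector DNA should fall sharply.

So yes, take the conventional reading. Equal signals would mean that most of the DNA wasn't reverse-transcribed in those cells, with plasmid carryover the likely source. Treat the lot with DNase and repeat the same comparison.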